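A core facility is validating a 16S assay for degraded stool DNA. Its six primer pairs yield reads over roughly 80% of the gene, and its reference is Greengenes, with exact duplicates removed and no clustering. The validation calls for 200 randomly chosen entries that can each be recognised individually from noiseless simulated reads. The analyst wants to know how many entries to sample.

The telling detail is the absence of clustering, which leaves many entries with neighbours just a few bases away.

Reads reveal only an entry's signature: for each region, either the sequenced bases between the primers or a failure to amplify. An entry is recognisable exactly when it amplifies and nobody shares its signature.

Suppose it has m close neighbours, each escaping distinction with probability h. Assuming independence for illustration, it is unique with probability (1−h)^m. More coverage lowers h, but a large m still makes uniqueness unlikely. Coverage alone therefore cannot predict the unique fraction, p.

Instead, compute every database signature by in silico PCR, allowing two mismatches per primer, and divide the number of amplified singletons by the number of entries. Expect about 0.4, versus about 0.2 for V4, though that guide comes from just one panel and database.

Among N random draws, the unique count is approximately binomial, with mean Np and variance Np(1−p). Reaching 200 with 99% probability requires

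Np − 2.33√(Np(1−p)) ≥ 200.

Taking p = 0.39 gives about 585 draws. Allowing for different primers with 0.35 gives about 655.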